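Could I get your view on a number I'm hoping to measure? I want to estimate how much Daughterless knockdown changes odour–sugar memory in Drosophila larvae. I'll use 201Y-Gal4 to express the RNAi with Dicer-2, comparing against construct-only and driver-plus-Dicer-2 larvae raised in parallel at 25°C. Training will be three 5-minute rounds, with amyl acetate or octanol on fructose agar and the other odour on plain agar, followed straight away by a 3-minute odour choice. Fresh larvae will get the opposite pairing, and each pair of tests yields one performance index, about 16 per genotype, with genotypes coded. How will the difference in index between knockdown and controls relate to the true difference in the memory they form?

Let's write down what we calculate. We take the preference for amyl acetate after it was rewarded, subtract the preference after octanol was rewarded, and divide by two. Anything that pushes both groups towards the same odour drops out, provided preferences aren't near their limits.

Now we ask what else the materials do. The odours are attractive or aversive in themselves, and repeated exposure can cause habituation. Fructose also changes feeding and crawling, while brushing larvae between plates disturbs them. But both reciprocal groups get the same odours, sugar exposure and transfers, with only the pairing reversed. These effects therefore can't create an associative score. We should run the choice on plain agar, as usual, because larvae largely stop searching for a remembered reward when it is already present.

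What the subtraction can't remove is a failure to smell, taste or move, which would shrink the index and which the parental controls wouldn't reveal. To mimic, say, a halving of memory, the knockdown would have to substantially impair detection of ordinarily strong stimuli, or keep many larvae from choosing within three minutes. Is that likely here? The 201Y driver acts mainly in mushroom body Kenyon cells, with limited expression elsewhere. Innate odour attraction, sugar preference and basic crawling largely survive disruption of those cells. A large sensory defect is therefore unlikely, and naive odour and fructose preference tests at the training concentrations would be a cheap confirmation.

So we expect the difference in index to track the true difference in immediate associative memory, as expressed in behaviour, without an important systematic distortion. If controls score roughly 0.30 and knockdown halves the learned preference, we should see about 0.15. Assuming a rough standard deviation of 0.15, sixteen indices per genotype would estimate that difference to about ±0.11 at 95% confidence.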